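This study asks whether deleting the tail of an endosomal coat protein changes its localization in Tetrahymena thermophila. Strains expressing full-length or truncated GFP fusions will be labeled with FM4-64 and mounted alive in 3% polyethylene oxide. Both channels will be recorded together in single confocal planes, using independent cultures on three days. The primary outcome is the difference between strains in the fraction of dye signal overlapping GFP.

Eligibility will be decided before capture. The operator will examine the whole depth of each cell in the FM4-64 channel, blind to GFP, and admit only cells with few or no apparent multivesicular phagosomes. These are phagosome-sized, dye-positive bodies with internal vesicles, distinct from normal food vacuoles and posterior endosome clusters.

A healthy transmitted-light appearance is insufficient. Such bodies become more prevalent during immobilization, especially in polyethylene oxide, and their dye would be counted as endosomal. Unequal slide ages could thus create or conceal a strain difference.

A pilot mount will establish one exclusion criterion and one maximum slide age for both strains. Ineligible cells will be omitted entirely, with every decision and its time recorded.

The outcome will be dye intensity within both separately thresholded masks divided by dye intensity within the dye mask.

Because evidence for the artifact is qualitative, overlap and exclusion frequency will be plotted against slide age. Trends will prompt a comparison of fresh and aged mounts at matched labeling times. Bodies found immediately in just one strain will be reported as a potential phenotype.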